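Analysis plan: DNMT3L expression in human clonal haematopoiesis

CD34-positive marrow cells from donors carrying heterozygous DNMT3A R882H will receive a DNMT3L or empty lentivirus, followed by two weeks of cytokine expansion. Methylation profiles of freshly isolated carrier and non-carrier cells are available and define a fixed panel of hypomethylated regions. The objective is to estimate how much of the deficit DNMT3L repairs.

The comparator will be each donor's empty-vector culture at harvest, C. Mouse cells with the equivalent mutation partly remethylate in culture alone, probably through sustained expression of their remaining functional DNMT3A, so a fresh baseline could exaggerate repair. The endpoint will be (treated − C)/(W − C), where W is the fresh non-carrier mean.

Because human cells may behave differently, a full-length empty-vector pilot will measure f, the fraction of the original deficit that closes unaided. Donor numbers calculated for the whole deficit will then be multiplied by 1/(1 − f)².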